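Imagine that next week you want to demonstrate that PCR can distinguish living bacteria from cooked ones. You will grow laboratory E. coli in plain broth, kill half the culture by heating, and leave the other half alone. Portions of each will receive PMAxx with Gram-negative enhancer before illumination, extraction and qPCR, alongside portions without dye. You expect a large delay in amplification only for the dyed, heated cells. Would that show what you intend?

Yes, it would, and it is worth seeing why you can trust it. Some of you will remember that the enhancer needs care in antibiotic susceptibility testing. Following ampicillin, it can silence resistant E. coli so that we wrongly call them susceptible. Following tetracycline, we need it, or susceptible cells can look resistant. In those experiments we choose the dye treatment by drug and always run exposed resistant and susceptible strains, because a live tube and a heated tube cannot tell us how drug-treated cells behave.

Now look at what goes into our flask. There is broth, there are bacteria, and there is no antibiotic at any stage. Live E. coli that have met no drug tolerate the enhancer and keep their signal. Heat-killed cells admit the dye and lose theirs. That is exactly the contrast you want to show.

So keep the enhancer in. For each half, subtract the Ct without dye from the Ct with dye, and read the small difference as live cells and the large difference as killed cells.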